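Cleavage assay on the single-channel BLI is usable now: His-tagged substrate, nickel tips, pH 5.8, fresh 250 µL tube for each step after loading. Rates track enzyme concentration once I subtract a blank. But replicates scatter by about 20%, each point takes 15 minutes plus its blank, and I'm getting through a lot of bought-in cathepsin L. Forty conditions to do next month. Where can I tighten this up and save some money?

I'd move the final wash and enzyme step into the 4 µL drop holder, if you have one. At pH 5.8 the His tag slowly lets go in tubes, so each rate is the difference between two variable slopes. In a drop, net loss should essentially stop, probably because released substrate rebinds, and you use about sixtyfold less enzyme.

After loading, wash for 60 seconds in a tube without waiting for it to flatten, then 30 seconds in a fresh drop, and replace that drop with enzyme. The drop wash keeps the transfer shift out of your slope. Keep drops under five minutes to limit evaporation. Mixing and adsorption differ in a drop, so repeat your enzyme dilution series and run the blanks there too. If they stay flat in your buffer, you need only a few per day, nearly halving your runs.

Additives can still loosen capture, so load at pH 7.5, omit EDTA and use about 0.5 mM TCEP in place of DTT. If blanks still fall, use lightly biotinylated substrate on streptavidin tips. If scatter worsens in drops, use those tips in tubes and try half the enzyme.

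The next suspects are loading and enzyme decay. Load to a fixed height and divide each slope by that height. Keep cathepsin L in single-use aliquots in mildly acidic buffer, activate each for the same time, and dilute just before use in low-binding tubes with 0.02% Tween 20. Let buffers reach room temperature first.

To find the culprit, run six identical reactions and three blanks. Blanks that vary as much as the reactions implicate capture, rates that track loading call for normalisation, and a decline with run order suggests dying enzyme.

For speed, try fitting from about 2 to 10 seconds in the drop, extending the window while it stays linear if the signal is small. If rates still track enzyme concentration, shorten the run, and preload tips in batches off the instrument, checking that loading stays consistent. Randomise the forty conditions and repeat a standard every sixth run. If they mainly test buffers or inhibitors, screen with Z-FR-AMC in a plate reader at subnanomolar enzyme and take only the interesting ones to BLI.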